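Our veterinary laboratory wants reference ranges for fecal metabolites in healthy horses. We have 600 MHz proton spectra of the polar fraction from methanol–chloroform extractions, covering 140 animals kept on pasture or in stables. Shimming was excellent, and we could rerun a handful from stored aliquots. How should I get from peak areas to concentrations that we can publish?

Establish the baseline first. Even well-shimmed fecal extracts can contain broad signals between 1 and 5 ppm. Direct integration includes them, which would shift your ranges upward and could widen them, particularly for scarce compounds.

View that region with all traces scaled alike. If the floor varies among horses, ultrafilter matched aliquots from both housing groups. Give 3 kDa units ten rinses to wash out glycerol, then centrifuge the samples at 4 °C for half an hour at 14,000 × g.

Use those spectra as targets for a moving-minimum correction. With n equal to the search width divided by Hz per point, lower each point by the smallest value within n points to either side. Then subtract the average of the result's signal-free first sixteenth.

Try 175 Hz first, but tune it carefully, as it comes from rats and transfers imperfectly between species. Use the best-matching width for every horse, leave out the water region, and confirm that the floors now agree before integrating.

The evidence is thin and does not cover horses, so verify key compounds by standard addition. Label the ranges as specific to your extraction.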